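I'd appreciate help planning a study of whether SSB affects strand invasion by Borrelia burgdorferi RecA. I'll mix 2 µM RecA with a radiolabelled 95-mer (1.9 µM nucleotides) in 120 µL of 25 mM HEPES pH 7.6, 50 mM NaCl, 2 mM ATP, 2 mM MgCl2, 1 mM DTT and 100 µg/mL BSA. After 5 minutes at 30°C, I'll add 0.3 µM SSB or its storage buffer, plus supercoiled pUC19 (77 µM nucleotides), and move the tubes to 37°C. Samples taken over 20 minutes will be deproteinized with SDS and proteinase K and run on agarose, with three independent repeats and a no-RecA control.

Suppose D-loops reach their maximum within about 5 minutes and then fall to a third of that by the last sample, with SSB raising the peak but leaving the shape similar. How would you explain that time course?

RecA coats single-stranded DNA at one monomer per three nucleotides, so your oligo needs about 0.6 µM and leaves RecA to spare. The ATP-bound filament invades a homologous duplex, helped by negative supercoiling. The product isn't necessarily final, because RecA keeps hydrolysing ATP, dissociating and rebinding, and can load onto the displaced strand and drive the oligo back out. Your gel measures the balance between formation and removal.

Without a regenerating system, could the fall simply mean that ATP has run out? At a rough E. coli-like rate of 30 ATP per minute per bound monomer, the coated oligo would consume about 0.5 mM of your 2 mM over the experiment. The resulting ADP may slow later invasion, but ATP should remain. Also, D-loops in supercoiled DNA are fairly stable when left alone, so merely stopping their formation would give a plateau.

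Your time course is therefore best explained by the RecA D-loop cycle. Preformed filaments produce a burst of invasion in the first 5 minutes, after which hydrolysis-linked dissociation outpaces new pairing and leaves a third of the peak. SSB probably raises the peak by binding the displaced strand and stabilising nascent joints, or by removing secondary structure from the oligo. The similar shape suggests that SSB increases the yield of productive invasion without much changing the subsequent turnover.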